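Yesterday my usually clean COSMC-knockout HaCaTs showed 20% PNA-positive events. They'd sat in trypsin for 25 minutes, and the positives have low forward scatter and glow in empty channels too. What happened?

Those are almost certainly dead or dying cells from the long trypsinisation. Low forward scatter and signal in empty channels point to autofluorescent corpses and debris, which also bind lectins nonspecifically. Revertants would have normal scatter and light up only in the PNA channel.

Regate yesterday's file on intact singlets, then plot PNA against an empty channel and exclude the diagonal. The 20% should largely disappear.

Next time, loosen the HaCaTs with 0.02% EDTA in PBS for 10 minutes at 37°C, so that about 5 minutes of trypsin is enough. Quench with serum, wash well because serum glycoproteins can compete for lectins, and include a viability dye and an unstained tube. If live positives remain, check that 200 mM galactose blocks them, and if it does, thaw an earlier vial.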